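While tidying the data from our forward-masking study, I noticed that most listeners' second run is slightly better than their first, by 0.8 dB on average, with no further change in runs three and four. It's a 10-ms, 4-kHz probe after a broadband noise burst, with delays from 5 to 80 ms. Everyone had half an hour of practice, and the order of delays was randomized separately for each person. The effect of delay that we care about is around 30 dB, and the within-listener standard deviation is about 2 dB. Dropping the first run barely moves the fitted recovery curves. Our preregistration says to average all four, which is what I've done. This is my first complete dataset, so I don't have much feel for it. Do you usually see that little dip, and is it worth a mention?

Yes, a small improvement after the first run is common, and it looks like ordinary practice or settling in. Even after half an hour of training, listeners are often still learning what to listen for, particularly with a brief probe that can be hard to tell from the end of the masker. Averaging all four runs was the right thing to do.

Your own numbers show why it's harmless:

- The 0.8 dB change is tiny beside a 30 dB delay effect, and smaller than the 2 dB within-listener standard deviation. It can still show up in most listeners because averaging across delays reduces the noise.
- The first run is only a quarter of the average, so it raises your mean thresholds by about 0.2 dB.
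- Delay order was randomized for each person, so practice shouldn't systematically favor any delay.
- Runs two to four are stable, and you've already shown that the recovery curves barely depend on the first.

It's worth a sentence or two in the methods or results, along these lines: "Thresholds improved by an average of 0.8 dB between the first and second runs and were stable thereafter, consistent with a small practice effect. All four runs were averaged as preregistered; excluding the first run, in an additional unregistered check, had a negligible effect on the fitted recovery curves."

If you can, add the largest change in a fitted parameter so that readers can see what negligible means. Keep the version without the first run in your analysis script too, since that will answer a reviewer's question in minutes. It doesn't need its own figure or significance test.

I wouldn't lengthen the practice for a similar study. If you later chase effects of only 1 or 2 dB, preregister one discarded warm-up run per condition. For this dataset, you can go ahead and write up the curves as they stand.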